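Dear colleague,

Seeing little protection at two weeks, you might dismiss a tuberculosis antibody tested in mice with human antibody receptors. Yet those mice can have unusually few lung bacteria at that stage even untreated. The reason is unknown, but there may be little room left for improvement.

You might equally underrate a clock-gene knockout in crickets because some controls keep time just as badly. The colony itself can harbour a deletion in that gene. In both cases, the disappointment comes from a comparison group whose normality was assumed. Now to your plan.

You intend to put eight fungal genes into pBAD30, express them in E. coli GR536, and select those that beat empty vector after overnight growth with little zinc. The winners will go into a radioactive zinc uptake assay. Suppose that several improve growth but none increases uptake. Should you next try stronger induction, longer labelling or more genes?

All three options trust the engineered reference that picked the winners. Your empty-vector culture stands where the untreated mice and unedited crickets stood, although its quirk exaggerates effects where theirs conceal them. GR536 contains a ϕ80 prophage, and intact pBAD30 promotes lysis, by a route not yet understood. Simply occupying the cloning site can bring relief. Your uptake assay could be right, and you could spend months optimising it for genes that do nothing.

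I would turn to the control, preferably before screening. Grow it alongside plasmid-free cells and an inactive insert, with and without ample zinc. Take readings every six minutes, and plot them linearly to catch a collapse below OD600 0.25. Spot serial dilutions of supernatant from that period on sensitive and matched ΔfhuA lawns. If it is ϕ80, only the sensitive lawn should show plaques. Then remove the resistance cassettes with FLP and switch to the inactive-insert control. The prophage stays, so make sure this control grows like the plasmid-free host before ranking your eight genes again.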